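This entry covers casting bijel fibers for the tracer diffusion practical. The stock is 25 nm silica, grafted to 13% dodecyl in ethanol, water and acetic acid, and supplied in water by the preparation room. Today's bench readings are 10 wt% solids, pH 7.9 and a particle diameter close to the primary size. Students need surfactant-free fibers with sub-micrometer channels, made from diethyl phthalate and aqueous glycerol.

Silica's last aqueous pH influences its charge in alcohol and the eventual domain size. Coarse networks arise when washing leaves it near pH 3. This stock reads 7.9, so proceed normally without adding base.

1. Centrifuge and redisperse twice in 2-propanol to replace the water, reaching 30–40 wt% solids.
2. Mix the usual near-critical precursor with 16 wt% particles, so that both liquids can form continuous channels.
3. Extrude into toluene, which draws out the alcohol and triggers demixing.
4. Inspect both center and edge, because their pore sizes can differ.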